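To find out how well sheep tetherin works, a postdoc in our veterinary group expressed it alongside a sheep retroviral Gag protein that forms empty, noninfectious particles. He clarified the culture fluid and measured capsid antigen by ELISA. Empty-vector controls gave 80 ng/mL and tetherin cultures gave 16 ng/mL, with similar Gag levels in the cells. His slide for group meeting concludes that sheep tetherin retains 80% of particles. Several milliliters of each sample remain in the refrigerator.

Capsid antigen in culture fluid comes both from particles and from protein outside them. Tetherin holds back the particles, while the free protein may keep accumulating until it makes up most of the restricted sample. Equal cellular Gag does nothing to exclude this. With p24, a 5–8-fold drop in clarified fluid can correspond to something like 20–40-fold in pellets. The evidence varies among laboratories, and sheep Gag may behave differently, so he needs to test his own samples and cannot borrow a multiplier.

1. He should reserve an aliquot of each clarified fluid as the input, then centrifuge equal volumes at 23,000 g for three hours. Ultracentrifugation through 20% sucrose is an alternative with less soluble carryover.
2. He should assay input, resuspended pellet and leftover fluid, multiplying each concentration by its corresponding volume. The last two amounts must add up to the first, because losing the small tetherin pellet would inflate the effect.
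3. For each condition, he should calculate f = pellet antigen / input antigen.
4. He should report control pellet antigen over tetherin pellet antigen, allowing for cellular Gag. Before that adjustment, this equals 5 × f(control) / f(tetherin), so similar fractions would vindicate his original ratio.
5. He should immunoblot serial dilutions of the control pellet and find the one matching the tetherin pellet. He should also compare Gag processing, since many ELISAs respond poorly to uncleaved Gag.

The result reflects particle number only if both kinds of particle carry comparable amounts of Gag.

For now, the 80% claim should come off the slide, because total antigen cannot give a percentage of particles retained. He can write, "Supernatant capsid fell fivefold. The effect on particles is probably at least this large and may be several times larger."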